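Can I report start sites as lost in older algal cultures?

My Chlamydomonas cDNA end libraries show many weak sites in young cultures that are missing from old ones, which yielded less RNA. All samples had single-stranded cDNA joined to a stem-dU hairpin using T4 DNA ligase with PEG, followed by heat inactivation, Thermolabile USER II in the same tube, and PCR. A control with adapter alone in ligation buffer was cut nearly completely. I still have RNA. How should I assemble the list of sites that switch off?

**Top answer:** A list made now could mistake sampling dropout for regulation. Your control misses the problem: in a heated ligation, roughly 90% of adapter-bearing cDNA stays uncut and amplifies poorly, so weak sites disappear most readily from smaller samples.

Rebuild both groups from matched inputs, column-purifying each ligation before cleavage. Elute with 16 µL water, add 2 µL apiece of 10× CutSmart and USER II (1 U/µL), and incubate for 15 minutes at 37°C. This opens most hairpins for little loss. Purify once more, amplify, and compare sites across replicates at matched unique-molecule depth.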